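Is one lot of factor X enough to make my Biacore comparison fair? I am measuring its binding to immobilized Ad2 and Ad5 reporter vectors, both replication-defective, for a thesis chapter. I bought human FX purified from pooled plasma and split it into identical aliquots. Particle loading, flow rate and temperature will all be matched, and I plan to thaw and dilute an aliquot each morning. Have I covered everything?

You still need to inactivate any factor Xa in that lot. This protease can accompany plasma FX and distort curves for one adenovirus type while leaving another alone, so identical aliquots do not ensure fairness. Give the FX for both vectors 30 minutes on ice with 125 µM GGACK, which blocks Xa covalently. Then dialyze away free inhibitor at 4°C in your calcium-containing buffer and recheck the protein concentration. Support for this is anecdotal, with no established error size or direction. You can test your lot against a mock-treated aliquot, using fresh surfaces for each.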